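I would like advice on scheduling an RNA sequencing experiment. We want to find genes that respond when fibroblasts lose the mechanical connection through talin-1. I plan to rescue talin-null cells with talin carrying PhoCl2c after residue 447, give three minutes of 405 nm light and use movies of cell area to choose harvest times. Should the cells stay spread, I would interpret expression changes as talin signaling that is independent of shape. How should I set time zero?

The detail that matters is PhoCl2c at residue 447. In fibroblast talin at this site, neither it nor PhoCl collapses cells, even after minutes of intense violet light. The noncovalent AsLOV2-Zdk2 pair collapses many within tens of seconds under far weaker blue pulses. Your spread cells could therefore retain a working talin connection, and you would have no sound time zero. Change the switch before collecting RNA.

1. Keep the split position and build two chains: talin's N-terminal fragment–mCherry–AsLOV2(V416L), and Zdk2–YPet–talin's C-terminal fragment. V416L supports adhesion and collapses more cells under light than wild type does.

2. Express them together and singly in your null cells. Only the combination should rescue adhesion in the dark.

3. Make your movies with 514 and 561 nm excitation. Leave out 488 nm, which encourages unbinding and could start the response early.

4. Deliver repeated 458 nm pulses to the chosen region, initially at about 3.2 mW/cm² with four scan iterations. The pair can rebind, so continue pulsing for as long as you need disconnection. For a recovery series, begin with wild-type AsLOV2, which lets partly illuminated cells recover in roughly half an hour.

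5. Give identical pulses to cells with light-insensitive AsLOV2, combining C450A, L514K, G528A, L531E and N538E. Turn the light down if they respond. Sequence these cells too, to account for effects of illumination itself.

6. Track area and both colors against baseline and unlit regions. Separating colors indicate release, although overlapping colors do not exclude it. With a weak response and persistent overlap, first try shortening the pulse interval while keeping the control unaffected.

Before describing any cell as staying spread without the linkage, confirm release and challenge it mechanically. Set time zero at the start of the pulse train that produces release, and choose your harvests from the V416L movies.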